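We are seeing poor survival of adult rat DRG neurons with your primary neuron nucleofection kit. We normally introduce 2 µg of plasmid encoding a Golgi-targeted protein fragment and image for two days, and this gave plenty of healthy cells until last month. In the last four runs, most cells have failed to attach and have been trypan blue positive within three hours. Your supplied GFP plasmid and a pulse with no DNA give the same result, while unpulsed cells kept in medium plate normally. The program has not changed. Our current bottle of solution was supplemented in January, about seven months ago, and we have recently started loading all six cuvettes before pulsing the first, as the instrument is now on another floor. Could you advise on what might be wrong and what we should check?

The likeliest cause is the extra time your cells now spend in Nucleofector Solution, with the ageing bottle a close second. Your controls rule out the plasmid, but the unpulsed cells stayed in medium, so they do not test either possibility.

Cells should spend less than 15 minutes in the solution, and adult DRG neurons do best with much less. Carry them upstairs or downstairs in medium, then pellet (about 80 to 100 × g), resuspend and pulse one sample at a time near the instrument. Immediately add 500 µl of warm, equilibrated medium and transfer gently.

Supplemented solution keeps for about three months at 4 °C, so please replace yours regardless. In future, supplement only what you need that day, normally 82 µl of solution plus 18 µl of supplement per 100 µl reaction.

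To separate the causes, split one preparation between old and fresh solution, pulsing GFP samples either immediately or after your current delay. Include unpulsed cells in medium that make the same journey, and score attachment and trypan blue at three hours. Death only after waiting implicates timing, while death only in old solution implicates the bottle.

If fresh solution and immediate pulsing still fail, try five to ten minutes of recovery in warm, low-calcium medium such as RPMI. Please also send us your lot numbers, program and any error codes, as the instrument may need checking after its move.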